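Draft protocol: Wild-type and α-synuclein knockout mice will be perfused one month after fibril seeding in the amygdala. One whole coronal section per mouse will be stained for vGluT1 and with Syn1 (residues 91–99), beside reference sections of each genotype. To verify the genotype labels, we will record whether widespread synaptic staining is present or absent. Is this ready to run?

Comments: This relies on one epitope in aggregating tissue, and molecules packed together can shut a probe out. Some antibodies similarly miss assembled HIV envelope protein, probably because neighbouring subunits obstruct their site. Syn1 binds at the fibril core's edge and may exaggerate loss near the injection, so measuring depletion would require a C-terminal antibody too.

You ask only whether the mouse makes the protein. Masking may well dim some terminals, but it cannot blank the many unaffected ones across a wild-type section, or create staining in a knockout. Syn1 alone answers your question, so proceed:

1. Stain samples and references together.
2. Image whole sections at identical settings.
3. Score widespread synaptic staining as wild-type, and its absence, with normal vGluT1, as knockout.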